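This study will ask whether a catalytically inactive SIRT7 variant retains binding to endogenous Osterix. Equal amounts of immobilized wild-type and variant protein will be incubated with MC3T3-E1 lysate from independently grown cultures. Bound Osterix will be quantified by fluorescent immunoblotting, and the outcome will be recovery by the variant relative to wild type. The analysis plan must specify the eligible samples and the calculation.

The conventional analysis would compare bands recovered from untreated cultures, but wild-type SIRT7 captures little endogenous Osterix from untreated MC3T3-E1 cells. The ratio would then rest on a weak denominator. Capture does occur when the living cells first receive nicotinamide, so all cultures in the primary analysis will be pretreated with this sirtuin inhibitor.

The initial exposure will be 10 mM for 24 hours. As it is adopted from conditions that elevate Osterix acylation in primary osteoblasts, it may be revised during setup. Setup will use MC3T3-E1 material, because Osterix overexpressed in HEK293T cells binds strongly even untreated.

Each lysate will be divided among wild-type, variant and tag-only resins, at 500 µg per 30 µg of bait. Overnight binding at 4°C without added NAD⁺ will be followed by five washes.

Recovery will equal (bait signal − tag-only signal) ÷ that lysate's input signal, corrected for the proportions loaded. The reported outcome will be variant recovery divided by wild-type recovery within each pretreated culture.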